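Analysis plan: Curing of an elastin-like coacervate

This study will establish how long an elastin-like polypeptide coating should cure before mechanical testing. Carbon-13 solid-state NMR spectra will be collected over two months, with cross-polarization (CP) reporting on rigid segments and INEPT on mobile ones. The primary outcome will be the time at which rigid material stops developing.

The natural first choice is a CP-to-INEPT ratio, but it could fall without any loss of solid. In FUS fragment droplets, INEPT intensifies over weeks and can continue after CP levels off. Because that result is not uniform across laboratories and concerns another protein, we will test for it using referenced integrals at zero, two and 35 days, with matched settings and rotor weighings. An increase beyond session error will trigger an end-of-series degradation check, comparing rotor contents with frozen starting material on a peptide-resolving gel. Each signal will be fitted separately, and the CP plateau will define the primary outcome.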